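Someone screening antibody fragments against a cell-surface receptor would assume that drug-free cells give the cleanest test. However, certain fragments bind only with a drug in the receptor's pocket, where they can touch both. Possibly traces of that drug favoured their original selection. The clean test counts them as failures.

More generally, stripping a system down can take away part of what is being recognised.

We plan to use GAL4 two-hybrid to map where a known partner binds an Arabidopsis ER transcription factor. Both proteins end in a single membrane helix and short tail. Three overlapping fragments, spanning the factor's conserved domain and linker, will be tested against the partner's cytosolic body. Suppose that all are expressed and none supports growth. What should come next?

Every fragment here lacks the same thing. The anchor region, like the drug, may complete the binding surface, or it may position the partners. Further soluble fragments would share the defect, and could lead us to declare the interaction indirect. A drug can be pipetted back, whereas this omission requires recloning.

Intact tail-anchored ER proteins can give selective GAL4 signals that disappear when an anchor is deleted. Begin again with both proteins full length and fused at their N-termini, as bait and as prey, and test helix deletions beside them. If only the anchored pair grows, map by shortening from the N-terminus while retaining the anchor. Challenge each fragment with empty vector and an unrelated tail-anchored ER protein, because shortened proteins can acquire new partners.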